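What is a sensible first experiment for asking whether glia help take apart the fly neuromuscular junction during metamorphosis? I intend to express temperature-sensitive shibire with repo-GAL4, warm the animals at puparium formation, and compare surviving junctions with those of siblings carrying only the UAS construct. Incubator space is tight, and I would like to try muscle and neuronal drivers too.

**Best answer:** Give the spare space to repo-GAL4 crossed to your background strain, and let the other tissues wait. This driver alone can stall postsynaptic dismantling at half or more of junctions while UAS-only siblings look almost normal. Your design could therefore show a striking difference even if shibire did nothing.

Run driver-only, UAS-only and experimental crosses in the first round. Rear them at 18°C, transfer white prepupae together to 29°C, and dissect 7 h later. At muscle 4 of segment A3, score postsynaptic arrest with Dlg and presynaptic arrest with HRP, keeping the tallies apart. Your effect is the experimental arrest frequency minus that of the higher control, with a confidence interval clustered by animal.

The high baseline is thinly documented and its cause is unknown, so measure yours instead of borrowing a correction. If it is high, backcross or try Gliotactin-GAL4, again testing it alone. Before claiming a glial requirement, exclude general developmental delay and seek agreement from a second driver with little background arrest.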